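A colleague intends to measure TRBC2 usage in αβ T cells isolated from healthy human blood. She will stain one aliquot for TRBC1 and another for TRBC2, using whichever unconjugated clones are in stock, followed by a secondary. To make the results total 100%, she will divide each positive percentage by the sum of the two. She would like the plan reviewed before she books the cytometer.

Put both antibodies in the same tube, validate the pair, and drop the rescaling. Anti-TRBC2 clones give different counts: under indirect staining, SAM.2 can report little more than a third of cells, against almost two-thirds for JX1.1. Dividing by the sum effectively shares the missed cells between both chains, so TRBC2 remains underestimated while the total looks perfect.

Because the clone comparison is thinly supported and laboratories report different outcomes, she should try her stock on several healthy donors. She should use JOVI.1 for TRBC1, rule out secondary cross-reactivity and interference with JOVI.1, and examine live, single CD3+TCRγδ− cells. A good stain yields two well-separated groups and few doubly stained or unstained cells. If many remain unstained despite clear TRBC1, she should compare clones. Titration may help if replacement is impossible, but needs rechecking.

Failing that, two clean TRBC1 peaks would permit an explicitly inferred estimate from the negative peak, though never for patient specimens. The booking should go ahead for dual staining, with all αβ T cells as the denominator.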